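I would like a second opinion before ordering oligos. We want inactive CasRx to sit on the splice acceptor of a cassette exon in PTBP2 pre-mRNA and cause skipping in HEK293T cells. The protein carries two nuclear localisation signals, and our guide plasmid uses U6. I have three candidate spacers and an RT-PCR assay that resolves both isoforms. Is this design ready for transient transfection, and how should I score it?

Yes, order them for your U6 plasmid. U6 guides stay mostly nuclear, which becomes a problem when Cas13 must work in the cytoplasm, for example to block translation or shield miRNA sites. Those jobs call for capped, exported guides from a U1 cassette. Your target is pre-mRNA being spliced in the nucleus, and your CasRx is directed there too, so guide, protein and target already share a compartment.

Transfect each spacer and a non-targeting control in independent replicates. Calculate skipped product divided by total product, in molar terms, and compare each spacer with the control.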